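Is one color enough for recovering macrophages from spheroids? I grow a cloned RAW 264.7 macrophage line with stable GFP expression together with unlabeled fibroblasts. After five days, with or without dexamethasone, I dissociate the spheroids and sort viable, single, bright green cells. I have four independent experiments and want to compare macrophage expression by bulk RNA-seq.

A GFP sort gathers whichever cells make the reporter, so its meaning depends on which cells can do so. In whole mpeg1.1:GFP zebrafish larvae, that includes dendritic-like cells, NK-like cells, neutrophils and metaphocytes, which all transcribe *mpeg1.1*. Macrophages there require independent identification.

In your spheroids, the transgene exists only in a macrophage clone, so one color is enough. Use fibroblast-only spheroids to define background, keep your usual doublet and viability gates, and apply them identically across treatments. Then run a standard differential expression analysis with experiment as a blocking factor.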